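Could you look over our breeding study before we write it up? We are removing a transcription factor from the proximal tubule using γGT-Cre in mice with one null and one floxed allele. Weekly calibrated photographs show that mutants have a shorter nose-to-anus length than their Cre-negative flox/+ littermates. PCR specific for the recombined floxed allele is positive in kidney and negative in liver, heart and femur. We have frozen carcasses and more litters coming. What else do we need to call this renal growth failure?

You need a look at the backbone, which supplies most of the length in those photographs. γGT-Cre can recombine there while the femur stays negative, and wedged or fused vertebrae can shorten a mouse whatever its kidneys do.

Radiograph the carcasses, including the straight-backed ones, and score tail shape in new litters from birth. Count malformations by genotype. Then run your PCR on lumbosacral vertebrae, spinal cord and tail vertebrae from several mutants, including any deformed ones. Use ear to screen for germline recombination.

If the spine is positive, label body length as potentially confounded. Measure the femurs separately, because short, excision-negative bones with altered minerals and hormones make a better case for a systemic cause.

Add Cre-negative null/flox controls too, since your mutants lack one copy everywhere. An independent proximal tubule driver would then test the attribution.

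Evidence for this spinal activity is limited to one floxed gene. Use a Cre reporter in embryos and adults to see whether it reaches cells that express your factor.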